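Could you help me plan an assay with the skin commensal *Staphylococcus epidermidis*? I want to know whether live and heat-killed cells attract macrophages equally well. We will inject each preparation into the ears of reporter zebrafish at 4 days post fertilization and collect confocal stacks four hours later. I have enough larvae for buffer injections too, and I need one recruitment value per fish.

First find out where the responding cells sit. With *Mycobacterium marinum* at this age, macrophages gather around the otic vesicle in the first five hours, so counting within its outline misses them. That pattern is not established for your staphylococcus, which needs its own check.

Film the ear and adjacent tissue from one to five hours in wild types given live cells, killed cells or buffer. If the excess over buffer lies within the vesicle, count there.

If much of it lies outside, try scoring the interior and a surrounding band separately and adding the two. Size the band to cover that excess, and fix it before the main comparison. Read both preparations against buffer injections to allow for resident and wound-attracted macrophages. As the sum is not a validated measure, confirm that your conclusion holds at other widths.

Injecting at three days is another option, although you would need to recheck cell positions with your organism. Start with the wide-view pilot, and call neither preparation inactive from an empty vesicle alone.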